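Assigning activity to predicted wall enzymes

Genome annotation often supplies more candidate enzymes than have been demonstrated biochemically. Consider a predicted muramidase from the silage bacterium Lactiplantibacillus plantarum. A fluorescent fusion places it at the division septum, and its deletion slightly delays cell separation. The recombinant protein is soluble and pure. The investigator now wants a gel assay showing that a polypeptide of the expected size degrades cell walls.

The customary assay embeds wild-type walls or Micrococcus cells in the gel, but either can miss a genuine hydrolase. Normal walls probably remain coherent after sparse cleavage, while foreign walls may lack the decorations required for recognition.

A better prospect is a poorly cross-linked mutant of the source strain. Penicillin-binding protein mutants are sensible candidates, provided that muropeptide analysis shows more monomers relative to oligomers.

Exponential cells are washed, autoclaved and divided into two portions. One is stripped with trichloroacetic acid and washed again, and the other retains its polymers. Both are necessary because stripping enhances some activities and eliminates others. Each is cast separately at about 0.2% w/v. After the run, gels are held at 37°C for 72 hours in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton, then stained with 1% methylene blue in 0.01% potassium hydroxide.

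Experience with weakened substrates is limited to one Enterococcus faecalis enzyme, so their value elsewhere should be checked against parental cells processed the same way. Activity is then confirmed in solution on the source strain's native and stripped walls.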